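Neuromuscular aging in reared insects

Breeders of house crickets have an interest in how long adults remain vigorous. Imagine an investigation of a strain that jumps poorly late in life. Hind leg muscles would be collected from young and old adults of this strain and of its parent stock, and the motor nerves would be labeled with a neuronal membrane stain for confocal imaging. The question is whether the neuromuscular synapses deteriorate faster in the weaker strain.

The usual approach is to trace the nerves and read shortening as degeneration, but a membrane stain shows terminals whether or not they carry synaptic proteins. On the dorsal longitudinal flight muscles of females from several flight-impaired Drosophila mutant lines, nerve length stays level or increases with age while the proportion of marker-bearing boutons (terminal swellings) decreases. Whether crickets share this pattern needs checking, since it would let a declining strain pass as healthy.

Begin with a pilot on both stocks at both ages. Add an antibody to a presynaptic protein such as Synapsin, after confirming that it labels young cricket terminals. Keep staining and imaging identical. With sample identities hidden, trace length and mark boutons in the membrane channel alone, so that unlabeled ones enter the count. For each animal, calculate 100 × marker-positive boutons / all boutons, and measure jumping separately.

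Compare the age changes between stocks. If both anatomical measures fall further in the weak strain, length is usable. If only the marker fraction does, adopt markers as the primary measure and add a postsynaptic one.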